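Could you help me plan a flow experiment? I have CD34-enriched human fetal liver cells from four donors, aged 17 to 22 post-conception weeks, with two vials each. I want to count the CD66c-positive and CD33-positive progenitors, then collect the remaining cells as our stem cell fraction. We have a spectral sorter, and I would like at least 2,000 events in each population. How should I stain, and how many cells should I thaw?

Most people would budget for a few percent CD66c-positive cells, as in marrow, and expect plenty of negatives. In fetal liver at these ages, however, CD66c and CD33 each label a large share of CD34+ cells, possibly the majority. Your leftover fraction could be small and lack many of the stem cells. Proceed as follows.

1. Spend a small aliquot per donor on a pilot. Give every lineage antibody a separate channel, alongside viability, CD34, CD38, CD45RA, CD90 and CD49f. Add CD201 and GPI-80 if they fit.

2. Block Fc receptors and stain adult blood mononuclear cells in parallel to compare brightness. Draw thresholds from fetal fluorescence-minus-one tubes, since the dominant fetal peak may be positive.

3. Apply asinh(x/cofactor), with a cofactor that leaves background as one peak. Build one UMAP from equal numbers of live singlets per sample, and confirm that several donors contribute to each fetal cluster.

4. Color the CD34+CD38−CD45RA− region by each lineage marker, concentrating on where stem markers coincide. Verify any overlap on ordinary two-parameter plots for every donor.

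5. Make the decision that matters most: divide the phenotypic stem cells each exclusion would remove by all phenotypic stem cells. Unless that loss is negligible, omit CD66c and CD33 from your exclusion gates and any depletion cocktail, including purchased kits.

6. Count all four CD66c/CD33 quadrants directly, since the markers may correlate, and budget for the smallest. Starting cells equal desired events divided by (gate frequency × viability × CD34 purity × recovery). With purely illustrative inputs, 2,000/(0.05 × 0.8 × 0.8 × 0.5) gives 125,000 cells.

If the staining seems implausible, review titration and unmixing, then try a second clone. The supporting evidence is limited and qualitative, so rely on your pilot for percentages and repeat it for other clones, ages or tissues. Claims about commitment or engraftment will need functional assays on sorted fractions.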